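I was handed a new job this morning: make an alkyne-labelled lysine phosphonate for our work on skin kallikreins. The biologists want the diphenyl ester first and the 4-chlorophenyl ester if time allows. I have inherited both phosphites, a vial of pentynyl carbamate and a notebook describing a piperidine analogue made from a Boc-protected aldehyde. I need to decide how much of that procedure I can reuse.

My instinct is to copy the Boc strategy, but this open chain would cyclise. Doubling the Boc would only leave me with a condensation yield of 5% or worse, possibly because one group falls off under Lewis acid. Changing the aldehyde will gain me the most, so I will use 5-azidopentanal and plan provisionally on 60–70%.

I can get there from 5-bromopentan-1-ol by aqueous azide displacement (80 °C, 18 hours) and Dess-Martin oxidation (4 hours). Between those steps, I must extract into ether and wash away azide salts, before any dichloromethane, copper or acid appears. Given the explosion risk, I will work small, behind a shield, and distil nothing.

For the diphenyl ester, I will use catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, keeping reductants out to protect the alkyne. The chlorophenyl version is guesswork, so it gets its own catalyst and solvent screen.

I will then give the adduct three days with polymer-supported triphenylphosphine in THF containing water. My yield estimate is thinly supported and omits this step, so I will take a sample right through before committing the carbamate.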